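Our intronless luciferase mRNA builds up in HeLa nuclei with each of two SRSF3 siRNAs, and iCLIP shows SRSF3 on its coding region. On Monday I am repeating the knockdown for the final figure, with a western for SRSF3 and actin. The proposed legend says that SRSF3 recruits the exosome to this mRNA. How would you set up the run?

Add RBM7, ZCCHC8, MTR4 and RRP40 to Monday's western, and quantify every sample against a dilution series of control lysate. The first three form NEXT, an exosome adaptor that declines along with SRSF3 in HeLa cells. Its loss could raise luciferase RNA with either siRNA, whatever the iCLIP shows, while actin looks normal. Assay a promoter upstream transcript in the same nuclei to check for broadly weakened decay. If NEXT is reduced, change the legend to say that SRSF3 promotes turnover, possibly in part or entirely by maintaining NEXT levels.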